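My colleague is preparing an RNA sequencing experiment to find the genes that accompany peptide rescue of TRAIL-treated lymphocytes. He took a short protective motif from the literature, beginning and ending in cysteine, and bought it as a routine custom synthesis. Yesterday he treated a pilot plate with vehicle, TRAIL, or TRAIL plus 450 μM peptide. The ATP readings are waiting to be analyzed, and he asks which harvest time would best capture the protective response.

Choosing a harvest time assumes that there is a protective response, and this material may not give one. Routine synthesis leaves the ends free, while a published sequence may be shorthand for an acetylated, amidated peptide. With terminal cysteines, the capped form can protect where the free form severely injures cells. He could end up sequencing peptide damage, and his pilot has no peptide-only wells to identify it.

I recommend this order of work.

1. Compare the certificate with the original methods. If it shows H- and -OH, presume toxicity at 450 μM and order the peptide and a serine control with Ac- and -NH2 ends.
2. Reduce the peptide before use, keeping reductant carryover equal across groups.
3. Test both forms alone at 10 to 600 μM, using the planned medium, density and longest exposure. This matters because the toxicity is poorly documented.
4. Keep doses where 100 × (treated − blank)/(untreated − blank) is about 90 or higher.
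5. Add capped peptide and TRAIL together, and confirm rescue by both ATP and dye exclusion.

Only then is a sequencing time course worth planning.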